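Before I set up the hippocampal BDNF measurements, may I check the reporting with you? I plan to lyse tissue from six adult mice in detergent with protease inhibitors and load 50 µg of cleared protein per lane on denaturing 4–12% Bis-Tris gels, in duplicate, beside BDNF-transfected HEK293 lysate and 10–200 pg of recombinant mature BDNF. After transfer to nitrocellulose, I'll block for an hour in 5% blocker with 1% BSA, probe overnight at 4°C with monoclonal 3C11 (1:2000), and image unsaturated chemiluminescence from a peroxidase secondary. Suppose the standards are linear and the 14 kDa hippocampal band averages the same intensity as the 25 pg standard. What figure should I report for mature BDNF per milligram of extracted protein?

Let's start with what makes the light. Peroxidase marks wherever the antibodies have bound, so we are measuring immunoreactive material retained on the membrane near 14 kDa. The denaturing gel separates this from proBDNF, at roughly 32 kDa, so the precursor won't inflate our number.

If there were no BDNF in the tissue, could we still see that band? We would need another protein that both binds 3C11 and runs with mature BDNF, and it would have to supply half the signal to put us out twofold. With a well-characterized monoclonal and a band aligned with both the recombinant protein and the transfected lysate, that is unlikely. An anti-mouse secondary can also detect the animals' own IgG, but its reduced chains run near 25 and 50 kDa, clear of our band. Knockout tissue would be the formal test, and we would expect it to be blank at 14 kDa, but nothing here makes it a prerequisite.

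Next, does a picogram in lysate give the same signal as a picogram of standard? Both are denatured, transferred and probed together, which removes most differences. Very dilute BDNF can stick to tubes, weakening the standards and inflating our estimate, so we would dilute it in sample buffer or with carrier. Severe losses would tend to depress the lowest standards disproportionately. Our curve is linear and the sample falls within it, so we have no reason to apply a correction.

That leaves the arithmetic: 25 pg divided by 0.050 mg is 500 pg/mg. We should report about 500 pg of mature BDNF per milligram of extracted protein, or 0.5 ng/mg, estimated by immunoblot against recombinant BDNF, with the spread across the six mice. The standards are expressed by mass, so we need no adjustment for BDNF being a dimer.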